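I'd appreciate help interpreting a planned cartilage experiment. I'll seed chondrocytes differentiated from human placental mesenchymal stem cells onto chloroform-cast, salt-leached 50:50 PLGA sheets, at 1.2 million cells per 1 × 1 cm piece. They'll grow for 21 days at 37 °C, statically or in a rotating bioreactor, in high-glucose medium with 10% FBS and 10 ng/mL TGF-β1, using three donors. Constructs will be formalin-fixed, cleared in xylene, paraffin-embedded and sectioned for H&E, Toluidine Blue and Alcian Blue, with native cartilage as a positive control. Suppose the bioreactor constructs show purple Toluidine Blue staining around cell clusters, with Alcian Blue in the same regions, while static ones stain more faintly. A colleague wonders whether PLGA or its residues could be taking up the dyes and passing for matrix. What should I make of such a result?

Both dyes are cations that bind densely packed negative charges. Toluidine Blue turns purple only when those charges sit close enough for dye molecules to stack, as they do along sulfated glycosaminoglycan chains. PLGA is an essentially uncharged polyester with carboxyl groups only at its chain ends. Hydrolysis creates more ends, but the small acidic fragments wash out during medium changes and processing, and xylene and embedding tend to remove much of the remaining polymer, leaving empty spaces.

For your colleague's explanation to work, the remnants would have to mimic a dense polyanion, and do so specifically around cells. Any dye they trapped should instead be a faint blue that follows the pore walls, and both groups start with the same scaffold.

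Purple staining around cell clusters, matched by Alcian Blue and resembling your cartilage control, is therefore cell-made matrix. If the difference holds across the three donors in sections stained together, you can conclude that the bioreactor constructs accumulated more glycosaminoglycan-rich, cartilage-like matrix than the static ones.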